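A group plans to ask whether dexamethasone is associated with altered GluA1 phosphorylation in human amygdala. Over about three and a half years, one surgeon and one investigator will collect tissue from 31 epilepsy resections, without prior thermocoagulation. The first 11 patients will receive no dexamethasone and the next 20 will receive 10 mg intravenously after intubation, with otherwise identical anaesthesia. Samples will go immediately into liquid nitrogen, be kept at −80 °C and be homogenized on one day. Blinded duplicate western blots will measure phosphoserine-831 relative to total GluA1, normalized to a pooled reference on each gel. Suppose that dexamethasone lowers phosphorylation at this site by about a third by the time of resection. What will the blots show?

Besides dexamethasone, what separates these groups? The clearest difference is date, since all the untreated patients come first. Phosphorylation responds to ischaemia and electrocautery, so I can imagine a gradual change in surgical handling imitating or hiding a drug effect. To erase a fall of a third, though, drift would have to raise phosphorylation in the later samples by about half. With the same surgeon, investigator and anaesthesia, no prior thermocoagulation and immediate freezing, I see no reason for such a large systematic shift. Differences between operations should mostly add scatter.

The untreated samples also spend longer in the freezer. Dividing by total GluA1 would not cancel phosphate loss, because the dephosphorylated protein still counts in the denominator. But phosphatases are essentially inactive in intact tissue at −80 °C, and any slight loss in the older controls would only narrow the gap. Homogenizing on one day gives both groups the same thawing conditions, and the pooled reference should cancel differences between gels, since it is similar material receiving the same transfer and antibodies.

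I therefore expect the blots to show the decrease, with the ratio of phosphoserine-831 to total GluA1 in treated patients averaging roughly two thirds of the untreated value, and some overlap between individuals. Sequential allocation limits how firmly the group could claim causation, but the design should reveal the association they are asking about.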